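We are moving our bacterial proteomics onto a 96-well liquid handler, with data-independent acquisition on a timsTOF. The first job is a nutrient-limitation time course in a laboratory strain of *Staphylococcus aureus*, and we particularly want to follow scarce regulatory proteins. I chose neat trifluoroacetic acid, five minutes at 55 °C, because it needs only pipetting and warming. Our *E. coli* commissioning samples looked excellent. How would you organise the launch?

Put a lysis pilot on your own strain ahead of the time course. Success with *E. coli* does not carry over reliably: in *S. aureus*, that acid step can cut peptide identifications to around a third of the bead-beating level. Viability plates and protein assays can miss the problem entirely. The evidence is limited and the gap may differ on your instrument, so measure it there.

1. Take six equal aliquots of one culture, about 2 OD units apiece, and send three through your acid workflow.
2. Suspend the rest in 500 µL each of buffered 8 M urea, unheated. Beat with 0.1 mm silica at 6.5 m/s, three times for 45 seconds, with 90-second breaks. Clarify, clean up by SP3, reduce, alkylate and digest.
3. Acquire equal peptide loads with the same gradient and isolation windows.
4. Analyse each run independently, without match-between-runs, and compare fully cleaved peptides and replicate precision.

If acid is clearly shallower, bead-beat off the robot and automate from cleanup onwards. Scarce regulators are especially vulnerable to lost depth.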